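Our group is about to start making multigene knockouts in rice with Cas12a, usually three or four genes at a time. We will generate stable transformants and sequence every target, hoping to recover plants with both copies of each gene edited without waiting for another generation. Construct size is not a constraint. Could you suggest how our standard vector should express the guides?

Give the guides their own Pol II promoter and surround each crRNA with hammerhead and HDV ribozymes. With LbCas12a, expect almost complete biallelic editing of four targets in Agrobacterium-transformed japonica cultured at 32 °C. The simpler option, a compact array with ribozymes just at its ends, can edit poorly even from its own strong promoter.

Since results vary across labs, run one spacer set through both designs together before standardizing. Sequence 30–60 independent lines per design and compare the fraction biallelic everywhere. Standardize on per-guide ribozymes if they clearly do better, or on the array if it holds level or wins.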